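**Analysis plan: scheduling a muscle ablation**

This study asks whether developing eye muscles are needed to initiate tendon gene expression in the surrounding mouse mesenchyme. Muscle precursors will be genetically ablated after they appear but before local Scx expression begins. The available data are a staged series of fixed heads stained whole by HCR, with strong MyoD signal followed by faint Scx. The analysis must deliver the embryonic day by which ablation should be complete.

We will set the ablation deadline from HCR on fresh-frozen sections. Whole mounts can miss early facial Scx, regardless of extra probe or staining elsewhere, so we might otherwise ablate after onset and mistake maintenance for initiation. Heads will be frozen unfixed, serially sectioned through the orbit, fixed on slides and probed for both genes. Several embryos per stage will be scored against no-probe controls, proceeding backward until sections are negative, because the delay here is unknown. If both genes first appear together, we will report that no ablation window has been established.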